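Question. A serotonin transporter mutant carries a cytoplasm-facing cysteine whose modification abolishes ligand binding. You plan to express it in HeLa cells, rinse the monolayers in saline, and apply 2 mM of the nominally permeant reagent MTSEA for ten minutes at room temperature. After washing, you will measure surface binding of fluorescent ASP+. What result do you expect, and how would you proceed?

Model answer. The reagent is supplied on one side of a boundary and must act on the other. In such arrangements, the response depends on how much gets through, however generous the dose. Lysozyme added to intact bacteria, for example, probably leaves poorly accessible wall undigested, so purification can improve when digestion follows detergent lysis.

Here the boundary is the plasma membrane. It is a particular fact about this system that MTSEA, despite its reputation, reaches the cysteine poorly in intact HeLa cells. I expect little or no inhibition, which could be mistaken for an unreactive residue. Light permeabilization would give partial inhibition, wrongly suggesting that modified protein still binds.

Since inhibition equals the fraction modified multiplied by the effect of modification, access must be settled first. I would cross five-minute MTSEA exposures, from 1 μM to 5 mM, with digitonin from zero to beyond 25 μg/mL. Each detergent dose needs reagent-free cells, both for normalization and to confirm that specific membrane binding survives. I would interpret the size and rate of inhibition only at the lowest dose that preserves binding and beyond which more detergent adds no inhibition.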